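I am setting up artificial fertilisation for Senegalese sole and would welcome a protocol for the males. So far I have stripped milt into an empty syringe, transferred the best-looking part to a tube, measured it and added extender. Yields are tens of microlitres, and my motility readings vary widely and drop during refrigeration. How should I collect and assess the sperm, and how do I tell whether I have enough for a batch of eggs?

The empty syringe is the thing to change. You can scarcely strip a sole without getting urine, which seems to activate sperm prematurely by altering osmolality and pH. Damage builds during the minutes spent transferring and measuring, and choosing the best-looking part throws away useful cells. Have the extender waiting in the syringe.

1. Before catching the male, fill a 1 mL syringe with modified Leibovitz at four times the yield you expect, for example 200 µL for 50 µL. When unsure, assume a small yield. Bring the liquid to the very tip and write down the reading.
2. Massage the testes gently several times, then press along the ducts towards the pore.
3. Draw each drop into the extender the moment it shows, even with urine, and mix gently. Keep the earliest drops. They may be the best, though the evidence is weak, and you can check by scoring them separately.
4. Now calculate milt volume as final volume minus preload. Verify tiny totals with a pipette in a microtube.
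5. Add extender until it totals four times the milt volume. If there is already too much, record the dilution factor as total volume divided by milt volume.
6. Hold the tube over ice, then store it at 4°C.
7. Activate 1 µL in about 20 µL of seawater and read at 30 seconds, in triplicate. Reject samples that barely move, regardless of how they look.
8. Use the sperm early and retest anything stored, since motility still falls within six hours. Report the share of samples that remain motile and the motility within that share.
9. Multiply diluted volume by its sperm concentration and motile fraction to get the motile sperm available. Allow roughly 1,600 per viable egg. That guide has limited support and applies to fresh gametes, so confirm it against your own fertilisation rates.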